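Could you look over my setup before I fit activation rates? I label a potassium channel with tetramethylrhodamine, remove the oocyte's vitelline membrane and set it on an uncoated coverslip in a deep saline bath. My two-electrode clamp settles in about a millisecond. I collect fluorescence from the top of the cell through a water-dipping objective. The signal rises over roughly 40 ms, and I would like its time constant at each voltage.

Fluorescence follows the voltage across the particular membrane being imaged, and that membrane charges through whatever saline adjoins it. An underside sealed against glass therefore lags, and needs a hydrated cushion such as polyethylenimine for TIRF. Your light comes from the top, which faces the open bath, so keep your uncoated coverslips.

Proceed normally. Correct for bleaching, average repeated sweeps, omit the clamp's settling period and fit exponentials at each voltage. A 40 ms rise is far slower than your clamp, so you can attribute it to the labelled channel.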